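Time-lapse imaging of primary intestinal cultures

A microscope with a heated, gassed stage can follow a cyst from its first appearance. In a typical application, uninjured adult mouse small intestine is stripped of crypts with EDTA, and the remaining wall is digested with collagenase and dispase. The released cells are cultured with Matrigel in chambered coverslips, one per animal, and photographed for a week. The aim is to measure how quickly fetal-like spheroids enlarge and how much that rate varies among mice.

Let the cells attach before enclosing them. Coat each chamber with Matrigel and set it at 37°C. Add cells in liquid EGF/Noggin/R-spondin (ENR) medium and incubate for one hour. Gently remove the liquid, cover with Matrigel, let it set, and add ENR with 10 µM Y-27632. Most or all mice should give spheroids. Mixing cells straight into gel leaves roughly two-thirds of animals with none to film, and an underlay beneath that mixture still omits attachment. The evidence comes from one laboratory, so try both formats on one digest before booking the microscope.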